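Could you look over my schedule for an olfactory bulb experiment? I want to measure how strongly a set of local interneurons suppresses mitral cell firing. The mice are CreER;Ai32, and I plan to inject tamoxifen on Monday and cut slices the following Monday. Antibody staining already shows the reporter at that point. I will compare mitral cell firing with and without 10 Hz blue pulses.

Move your recordings to at least three weeks after tamoxifen. At one week, stained cells may have too little opsin to spike, making real inhibition look absent. That delay is borrowed from one spinal line, so check it in the bulb. Hold labelled cells at −70 mV, apply 500 ms of light, and plot peak current against days since injection. Then measure spike success from rest at 0.1, 2 and 10 Hz under your experimental illumination. Keep your 10 Hz trains only if the interneurons follow them, which even long-standing expression does not guarantee.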